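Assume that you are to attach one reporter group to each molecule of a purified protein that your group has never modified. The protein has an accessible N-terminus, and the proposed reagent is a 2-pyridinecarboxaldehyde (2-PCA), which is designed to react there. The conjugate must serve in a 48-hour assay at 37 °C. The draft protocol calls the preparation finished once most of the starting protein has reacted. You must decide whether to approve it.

**1. Why is high conversion not enough?**

It reveals neither how many labels a molecule carries nor how long they stay. On the lysine-free cytochrome CjX183-D, 2-PCAs leave between about a quarter and two-thirds of molecules with two labels after dialysis. On myoglobin and RNase A, dialysis removes the surplus. Yet RNase A, about 90% labeled initially, loses more than half its label over two days at 37 °C. If your protein shares either weakness, you would be assaying a mixture or a disappearing conjugate.

**2. What should the protocol say instead?**

React a trial portion at 50 µM with 100 equivalents of 2-PCA, at pH 7.5 and 37 °C, for 23 hours. Record an intact mass spectrum, dialyze for 24 hours at 4 °C, and record another. Assign peaks to zero, one or more labels, including forms 18 Da heavier than the expected dehydrated adducts. Judge selectivity only after dialysis, accepting that some label will be lost. Then continue dialysis for 48 hours at 37 °C and measure once more.

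Approve the reagent if the cold dialysis leaves no extras and enough single label lasts through the warm period. Map the label if its position is critical. For persistent extras, low yield or poor retention, repeat the procedure with other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde.

**3. A classmate asks, "Can I count on swapping reagents, and what if that doesn't work?"**

No swap is guaranteed. Every candidate can overlabel, and the last two modify lysine. If ethynylbenzaldehyde adds too many labels, cut it to 10 equivalents, which can give single labeling at lower conversion.

If extras remain and position matters, try digestion and tandem mass spectrometry. Should mapping fail, react and dialyze a control blocked completely at the N-terminus and nowhere else. Labeling shows another site, while its absence points to the N-terminus. Locating extras does not remove them, so approve only a preparation that passes both the cold and warm counts.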